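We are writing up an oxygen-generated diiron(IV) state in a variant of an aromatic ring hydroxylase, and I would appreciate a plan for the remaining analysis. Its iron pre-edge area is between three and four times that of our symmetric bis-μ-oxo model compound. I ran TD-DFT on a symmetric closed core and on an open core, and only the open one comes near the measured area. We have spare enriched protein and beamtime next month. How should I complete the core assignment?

Declaring the core open now would mistake evidence of distortion for evidence of a terminal oxo. Your comparison omits an asymmetric closed core, whose short bonds to one iron can generate enough 3d–4p mixing to lift the calculated area around fourfold. It might match your spectrum equally well. For now, write that at least one iron is strongly noncentrosymmetric, and proceed as follows.

1. Add the missing candidate, and optimize all three types with the surrounding protein. Sample terminal water and hydroxide ligands and alternative hydrogen bonding, because intensity responds to both. The large enhancement is known from just one computed structure, so this also checks whether it, and the ranges below, apply to your ligands and spin state.

2. Spend the beamtime on EXAFS good enough to locate the second iron. Closed geometries should put it about 2.8–3.0 Å away, and open geometries at least 3.2 Å away.

3. Use the enriched protein for Mössbauer spectroscopy. The asymmetry that brightens a closed core should also drive its isomer shifts well apart, far beyond the quarter of a mm/s or so that open cores may show. Generate each model's spectrum from both calculated shifts, allowing about 0.1 mm/s error, and use the measured quadrupole splitting in place of the less reliable calculated one. Seeing one narrow doublet disfavors the asymmetric closed model, but seeing two does not exclude an open one.

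4. Return to TD-DFT with known complexes processed identically, and fit the scale k and the energy shift. Using transition strengths f and energies E, compare the area kΣf, the mean energy Σ(fE)/Σf, and the peak shape. Treat areas as uncertain by no less than 10%.

Your open assignment will be justified if one open model fits the pre-edge, a long iron separation, and similar iron sites together. No agreement in area, however close, makes the second and third steps optional.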